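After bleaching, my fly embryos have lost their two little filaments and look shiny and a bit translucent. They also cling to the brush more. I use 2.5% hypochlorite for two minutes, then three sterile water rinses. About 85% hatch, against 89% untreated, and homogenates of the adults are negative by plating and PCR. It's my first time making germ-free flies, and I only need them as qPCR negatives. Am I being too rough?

No, that's exactly how properly dechorionated embryos look. The two filaments are the dorsal appendages, which are part of the chorion and dissolve with it. What remains is the vitelline membrane, which is shiny, translucent and waxy, so the embryos cling to brushes and each other.

Two minutes in 2.5% hypochlorite is a standard treatment, and 85% hatch against 89% untreated means you're losing very little, if anything. With adults negative by both plating and PCR, you have what you need, so keep the protocol as it is.

If the stickiness slows you down, do the bleaching and rinses in a mesh basket or cell strainer, and wet the brush with sterile water or PBS containing about 0.05% Triton X-100. Transfer the embryos promptly, since they dry out faster without the chorion. Germ-free larvae often take a day or more longer to develop, so allow for that if you're matching ages.

For the qPCR, extract these flies alongside your samples and include an extraction blank. Universal 16S primers often give a late signal from reagent DNA, so a Cq close to the blank's still counts as negative. Freeze some spare adults from this verified batch at minus 80 C and you'll have negatives for future runs.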